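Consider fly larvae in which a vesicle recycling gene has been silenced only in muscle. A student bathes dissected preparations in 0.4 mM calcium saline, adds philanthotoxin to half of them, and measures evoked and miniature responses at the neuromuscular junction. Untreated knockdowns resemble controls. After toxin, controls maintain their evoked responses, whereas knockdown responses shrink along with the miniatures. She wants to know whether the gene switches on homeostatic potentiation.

Mean evoked amplitude E equals quantal content m times mean miniature amplitude q, so m = E/q. When toxin halves q, preserving E requires m to double.

That doubling takes two events. Potentiation must be induced during incubation and expressed during recording. Schematically, treated m / untreated m = 1 + I × X, where induction I and expression X each run from zero to one.

The student's ratio of one shows only that the product is zero. Silencing a muscle gene can eliminate X in low calcium while sparing it at physiological calcium. A normal baseline cannot distinguish the terms, since untreated synapses test neither.

It follows that she must first repeat all four groups at 1.5 mM, with magnesium constant. Two-electrode voltage clamp is needed because large potentials sum nonlinearly, breaking E = mq.

Recovery would rule out a general requirement, but calcium has now changed for both terms. To separate them, she should incubate at 0.3 mM, then record immediately at 1.5 mM. Full compensation argues that I was intact and X was calcium-sensitive. Failure everywhere, with compensating controls, establishes a requirement over that range without revealing which term is zero.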